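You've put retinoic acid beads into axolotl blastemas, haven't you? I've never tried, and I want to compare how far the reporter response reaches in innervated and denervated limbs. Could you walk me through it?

I haven't, as I'm an AI, but here's how I'd start with RARE:GFP animals.

- Amputate both forelimbs under anaesthesia. At early to mid bud, cut brachial nerves 3 to 5 on one side and sham-operate the other.
- The next day, soak size-matched AG1-X2 beads in retinoic acid in DMSO for 20 minutes in darkness, then rinse. Pilot 0.1 and 1 mg/mL, with DMSO controls in separate animals.
- Tunnel under the wound epidermis with a tungsten needle and push one bead well inside so it stays put.
- Image at 0, 24 and 48 hours with fixed settings, measuring baseline-subtracted GFP against distance from the bead.

Begin with six to eight animals and confirm denervation by nerve staining. Record blastema length too, because smaller denervated blastemas can mimic shorter reach.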